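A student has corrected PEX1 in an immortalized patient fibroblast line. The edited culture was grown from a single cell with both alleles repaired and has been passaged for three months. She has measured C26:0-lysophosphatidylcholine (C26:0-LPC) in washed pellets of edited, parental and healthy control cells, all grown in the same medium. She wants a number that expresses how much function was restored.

The usual choice is to scale the decrease against the controls, and here that works. After liver-only correction in an animal, C26:0-LPC can persist despite recovery, possibly through its own turnover or supply from uncorrected cells. This clone contains no uncorrected cells, and repeated division has diluted away its original lipids.

Let U, T and W be the parental, edited and healthy means. The defect adds U − W, and repair removes U − T. Fractional rescue is therefore (U − T) / (U − W). Report it with a confidence interval, expecting about 1.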